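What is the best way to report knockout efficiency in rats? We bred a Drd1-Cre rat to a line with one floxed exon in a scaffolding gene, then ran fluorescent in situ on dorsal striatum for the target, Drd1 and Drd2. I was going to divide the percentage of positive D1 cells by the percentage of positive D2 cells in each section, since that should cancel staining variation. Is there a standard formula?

Use retention = (conditional − null) / (Cre-negative − null), calculated from positive fractions separately for D1 and D2 cells. Efficiency is one minus retention.

Your ratio assumes the denominator is untouched. In mouse accumbens shell, GENSAT Drd1-Cre can eliminate a floxed gene's message from most D2 neurons. Brief early Cre expression could explain that, since excision is irreversible, although the cause is unproven. Your rat line may be selective, but only Cre-negative rats can show it.

The ratio also assumes that deleted cells score zero. A probe for one small exon may extend into sequence that survives in a shortened transcript, and loose scoring can make something like 20% of null cells positive. Ask for the probe coordinates and do RT-PCR across the deletion.

Control staining variation by running all genotypes together, including a germline null if viable. Choose brightness and dot cutoffs from the reference animals and count blind. Lacking a null, state that the floor is uncertain. If D2 retention is also low, describe the knockout as affecting both populations.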